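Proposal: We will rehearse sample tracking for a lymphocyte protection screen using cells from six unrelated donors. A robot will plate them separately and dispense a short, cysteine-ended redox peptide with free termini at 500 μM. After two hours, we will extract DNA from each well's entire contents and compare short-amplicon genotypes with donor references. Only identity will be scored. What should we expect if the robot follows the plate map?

Review: A motif's reputation for protection doesn't cover every chemical version of it. Peptides with terminal cysteines can protect when acetylated and amidated but damage lymphocytes when uncapped, so these cells may well suffer.

To mislead you, however, that damage would have to affect what you score. An injured lymphocyte carries the same alleles as a healthy one, whole-well extraction collects both, and short amplicons tolerate fragmented DNA.

Expect each well to match its assigned donor. Run the rehearsal with the peptide as described, and investigate any wrong or mixed genotype as a handling error.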